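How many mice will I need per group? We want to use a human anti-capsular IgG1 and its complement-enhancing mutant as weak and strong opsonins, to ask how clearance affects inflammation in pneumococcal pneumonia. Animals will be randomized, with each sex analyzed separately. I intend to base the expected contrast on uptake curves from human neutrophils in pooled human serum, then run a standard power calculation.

Best answer: Sex differences in protection would be the first worry for many readers, but your separate analyses address them. The shakier input is an effect size imported from another species. When two treatments work through a host component, exchanging that component can bring them closer together, and a study sized for the original contrast will be too small.

You would be estimating with human complement and experimenting with mouse complement. Your weak opsonin could look nearly inactive in human serum yet promote uptake in mouse serum and protect mice, probably because of that exchange. Evidence is confined to one antibody family, but you risk two similarly protected groups and a false conclusion that clearance doesn't affect inflammation.

Postpone the calculation. Titrate both antibodies twofold from 8 µg/mL in 2.5% serum from your mouse strain, a level that can support uptake by human neutrophils, and raise it only if the mutant barely clears background. Include each with that serum heated at 56°C for 30 minutes. If the curves move closer, plan for a smaller effect. Uptake doesn't translate directly into protection, so pilot the parent at the mutant's dose and three times higher, check that bacteremia separates the groups, and size the study from those animals' data.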